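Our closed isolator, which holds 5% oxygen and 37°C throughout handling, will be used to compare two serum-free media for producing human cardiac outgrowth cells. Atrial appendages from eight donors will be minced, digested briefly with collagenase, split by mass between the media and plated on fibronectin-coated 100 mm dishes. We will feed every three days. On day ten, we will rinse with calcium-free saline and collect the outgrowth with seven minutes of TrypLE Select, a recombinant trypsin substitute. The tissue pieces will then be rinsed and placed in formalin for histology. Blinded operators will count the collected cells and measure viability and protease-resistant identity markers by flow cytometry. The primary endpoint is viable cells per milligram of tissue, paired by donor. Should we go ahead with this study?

With serum-free media, my first question is what stops the harvesting enzyme, since there are no serum inhibitors to quench it. TrypLE is ordinarily handled by dilution and washing, and seven minutes at 37°C is a normal exposure. Enzyme retained inside tissue could matter if the pieces went back into culture for further harvests, because continued digestion might impair reattachment. Here they are rinsed and fixed after a single collection, so there is no later yield to damage. The identity markers are protease resistant, which also removes the obvious route to misleading flow results.

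Could the harvest favor one medium by detaching its cells more easily? The calcium-free rinse weakens cell contacts and removes residual medium, and both arms then receive the same digestion on the same coating. Some difference in adhesion is possible, but the aim is to produce collectable viable cells, so recovery under a common procedure is a fair part of the comparison.

Continuous warmth makes me consider evaporation during handling. A 100 mm dish typically holds around ten milliliters, so even losing a tenth of a milliliter would concentrate the medium by only one percent. Feeding every three days limits accumulation, and both arms share the atmosphere. Holding oxygen at 5% also spares both arms repeated reoxygenation.

Finally, donors may differ greatly in outgrowth, and appendage tissue is uneven. Mincing before splitting spreads local differences between the arms, normalizing by mass accounts for input, and pairing removes much of the donor variation. With eight pairs, the 95 percent confidence interval extends about 0.84 standard deviations of the paired differences on either side of the mean. That could leave a subtle advantage unresolved, but should reveal a large, consistent one that would justify choosing a medium. Blinding protects the counts from expectation.

I am fairly confident that none of these concerns would materially distort viable cells per milligram at day ten. You should go ahead with the study as designed.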